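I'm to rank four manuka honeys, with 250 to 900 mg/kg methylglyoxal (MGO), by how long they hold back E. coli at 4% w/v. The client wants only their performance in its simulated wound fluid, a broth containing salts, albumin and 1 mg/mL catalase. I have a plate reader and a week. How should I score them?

Catalase makes me pause, because a reagent known for removing one contributor may also weaken another, and the whole loss then gets the wrong label. Here it can blunt MGO as well as destroy peroxide, which would inflate any peroxide share obtained by subtraction.

But I'm not assigning shares. Catalase belongs to the fluid in which performance matters. If it costs a honey some MGO activity, that loss belongs in the ranking.

I'll simply run each honey in the specified fluid for 24 hours, since low doses mostly prolong lag. I'll rank by the extra time needed, relative to honey-free fluid, to reach 10% of its maximum density, listing wells that never cross as over 24 hours.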